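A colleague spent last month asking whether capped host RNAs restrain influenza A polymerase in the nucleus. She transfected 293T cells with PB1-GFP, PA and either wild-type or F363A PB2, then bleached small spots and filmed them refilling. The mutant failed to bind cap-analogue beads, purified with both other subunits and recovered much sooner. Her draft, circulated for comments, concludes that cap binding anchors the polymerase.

The review is that this conclusion needs another control. F363A assembles properly but loses most of its association with RNA polymerase II (Pol II). Releasing a slow partner speeds recovery, so the roughly fourfold increase expected of this mutant cannot be assigned to cap binding. Pol II loss may not explain all of it either.

She should purify the complexes through tagged PB1, blot for PA, PB2 and endogenous serine-5-phosphorylated Pol II, and compare Pol II per recovered complex across replicates. She should then repeat the imaging with a mutant that matches wild type on that blot.

F404A is a candidate, since it preserves Pol II association and moves normally. However, its cap-dependent activity varies between labs, so she must show that her own construct fails in both direct cap binding and cap-dependent transcription. H357A/E361A offers an independent test, though its Pol II binding and mobility remain unknown. If a verified mutant moves like wild type, her draft should say that cap binding is probably not a major determinant of mobility.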